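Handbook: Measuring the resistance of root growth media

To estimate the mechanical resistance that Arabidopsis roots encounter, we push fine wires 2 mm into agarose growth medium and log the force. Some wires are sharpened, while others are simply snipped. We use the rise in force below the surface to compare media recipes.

These readings combine gel fracture with wire friction. Fine points usually split gel straight at near-level force, while blunt ends can open cones and compact it, giving tens of times the slope without any recipe change.

1. Video each wire with 2 mg/mL DiI in ethanol, because force alone cannot reveal crack shape.
2. Log extraction force, since a sizable pull indicates drag or adhesion.
3. Compare recipes only where cracks match and drag is similar, since either can mimic firmer medium.
4. Verify this pattern in your medium, as other groups' experience is mixed.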